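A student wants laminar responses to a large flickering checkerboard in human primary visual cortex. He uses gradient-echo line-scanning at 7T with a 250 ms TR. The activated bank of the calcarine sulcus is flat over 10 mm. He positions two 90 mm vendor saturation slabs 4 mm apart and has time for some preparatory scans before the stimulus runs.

A saturation slab's edge is blurred over a distance that scales with its thickness divided by the pulse's time-bandwidth product.

**1. Will his line be 4 mm wide?**

It will probably be much wider. Tissue under the blurred edges still contributes, and without phase encoding it contaminates the laminar profile. Certain set-ups deliver roughly 7–9 mm at this spacing, but others manage that only with overlapping slabs.

**2. How should he choose the spacing?**

He should collect phase-encoded images with functional timing and an unsaturated reference. With centres at ±(90 + G)/2 mm, he starts at gap G = +4 mm and decreases it, going negative only while sufficient centre signal remains. Averaging about ten cross-line profiles lets him measure half-maximum width, retained signal and leakage. He selects the narrowest line with adequate temporal SNR and reports its measured width.

**3. Should he keep going until it measures 4 mm?**

No, because that would erase much of the line's own signal, and 6–9 mm suits this flat bank. A smaller target would justify custom pulses, with two thin, sharp bands inside two thick ones.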